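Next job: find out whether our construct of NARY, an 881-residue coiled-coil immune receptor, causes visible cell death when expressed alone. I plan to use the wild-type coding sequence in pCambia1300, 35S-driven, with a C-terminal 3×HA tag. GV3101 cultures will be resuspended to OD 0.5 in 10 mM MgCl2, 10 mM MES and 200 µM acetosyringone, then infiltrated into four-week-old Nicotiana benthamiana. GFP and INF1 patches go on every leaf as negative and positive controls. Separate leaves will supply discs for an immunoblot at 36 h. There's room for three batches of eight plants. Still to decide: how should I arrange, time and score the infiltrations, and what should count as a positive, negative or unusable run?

A tag could suppress or provoke receptor activity. However, coiled-coil receptors generally depend on a free N terminus for death signalling, and this construct leaves it intact. A small C-terminal 3×HA tag is usually tolerated, and the question concerns this construct anyway. An untagged comparison is needed only to extend the conclusion to native NARY.

A healthy patch could also reflect poor expression or an unresponsive leaf, but the immunoblot and INF1 cover those possibilities. Very rapid death could deplete protein by 36 hours, so take discs at about 24 hours if collapse starts early. Many wild-type receptors remain inactive without their trigger, making a negative result credible.

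Use two comparable, expanded leaves per plant, each with separate, outlined NARY, GFP and INF1 patches about 1.5 cm across. Rotate positions between leaves and reserve another leaf for blotting. Run the three batches on different days with fresh cultures, all at OD 0.5 and rested for two to three hours in infiltration buffer. Photograph daily from days two to seven, with day five as the main endpoint. Score 0 for no change, 1 for chlorosis only, 2 for scattered necrosis, 3 for collapse of at least half the patch and 4 for complete collapse, summarising by plant.

As working thresholds, accept leaves where INF1 scores at least 3 and GFP at most 1, and require six plants with valid leaves per batch. Call NARY positive if most valid plants score at least 2, reproducibly across batches, and report infrequent or late necrosis as weak activity. Call it negative if there is no necrosis above GFP through day seven and full-length protein appears at roughly 105 kDa. A run is unusable if the controls fail, or if NARY gives neither death nor detectable protein.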